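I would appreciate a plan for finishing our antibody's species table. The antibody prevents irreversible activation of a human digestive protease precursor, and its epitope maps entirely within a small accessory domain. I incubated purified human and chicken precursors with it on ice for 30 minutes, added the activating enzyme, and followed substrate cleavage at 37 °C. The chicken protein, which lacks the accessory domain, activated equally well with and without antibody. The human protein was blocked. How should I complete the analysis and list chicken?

You can list chicken as not inhibited once the routine controls are in order.

A negative after incubation on ice can mislead when the ortholog carries the epitope but binds it slowly. The activator then reaches unbound protein and changes it irreversibly, which is why such cases call for pre-incubation at assay temperature. Your chicken protein, however, lacks the whole domain that the antibody recognizes. Neither warmth nor extra time can supply a missing binding site, so your existing protocol is adequate. I would finish as follows.

1. Confirm that each species has reactions containing your antibody, an isotype control at the same concentration, and buffer alone. Fill any gaps using the same incubation on ice.
2. Include precursor without activating enzyme to reveal any protease that was already active. Also include activating enzyme without precursor, since it may cleave the substrate itself.
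3. Measure slopes over a matched interval in which the signal is linear and little substrate has been used. Subtract the background rates from those controls.
4. Calculate percent inhibition as 100 × (1 − corrected rate with antibody/corrected rate with isotype control). Do this within each species, because the two enzymes may cleave your substrate at different rates.
5. Check that the isotype and buffer reactions agree, that the chicken signal is well above background, and that the human protein is blocked in the same run. Together, these show that the assay and the antibody both worked.
6. Repeat on separate days and report the individual values with their spread.

For the table, write "no inhibition of the chicken ortholog, which lacks the epitope-containing domain." Put the antibody concentration, the 30 minutes on ice and the 37 °C assay temperature in a footnote. Restrict the entry to chicken, since any species that retains the domain will need its own test.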